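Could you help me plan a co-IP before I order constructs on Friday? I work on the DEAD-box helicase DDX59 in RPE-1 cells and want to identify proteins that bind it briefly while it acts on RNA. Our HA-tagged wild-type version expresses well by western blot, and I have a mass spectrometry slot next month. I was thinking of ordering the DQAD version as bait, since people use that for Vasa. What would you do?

Keep your wild-type bait. That E→Q change can cost a helicase its partners even when RNA remains clamped, so use it only if it wins a direct comparison.

Try stalling complexes during lysis instead. Swap magnesium for 1 mM EDTA, omit ATP, and wash likewise, because hydrolysis needs magnesium. The evidence is slim, and metal-dependent complexes may fall apart, so also pilot 5 mM magnesium acetate alone and with ATP or AMP-PNP. Compare silver-stained bands against untagged cells. Submit samples with and without nucleotide, since it supports some interactions and disrupts others.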